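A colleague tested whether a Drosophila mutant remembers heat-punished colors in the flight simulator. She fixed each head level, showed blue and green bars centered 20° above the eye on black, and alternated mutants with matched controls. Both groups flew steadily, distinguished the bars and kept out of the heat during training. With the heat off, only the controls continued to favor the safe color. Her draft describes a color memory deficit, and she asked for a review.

Report the deficit, supported by the usual direct comparison between genotypes of heat-off scores, (safe time − punished time)/total time. Normal discrimination and heat avoidance without memory can be a layout artifact when patterns on black fall at or below the eye's equator, whether from low placement or upturned heads. Her bars were 20° up and the heads were level, so that cause is absent, and the controls confirm that the display supports memory. She has no reason to reposition anything and can proceed with the draft.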